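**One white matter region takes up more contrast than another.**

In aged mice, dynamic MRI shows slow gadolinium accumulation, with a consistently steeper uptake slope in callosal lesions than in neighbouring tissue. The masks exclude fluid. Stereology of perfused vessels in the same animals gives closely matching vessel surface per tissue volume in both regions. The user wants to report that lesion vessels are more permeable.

Compare the slopes with a paired test, report the difference and its confidence interval, and read a clear increase as evidence of higher permeability.

A Patlak slope combines permeability and surface, so it misleads when surface differs between regions. With surface unknown, you would report contrasts with and without plasma volume as a covariate, check its direction because labs disagree, and remember that wider vessels can make adjustment hide leakiness. Here, stereology shows that surface matches. It cannot explain the steeper slope, and no adjustment is needed.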